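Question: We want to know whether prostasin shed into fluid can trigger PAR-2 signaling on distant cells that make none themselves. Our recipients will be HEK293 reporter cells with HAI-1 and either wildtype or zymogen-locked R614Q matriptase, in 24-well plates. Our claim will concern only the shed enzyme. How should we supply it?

Best answer: Whenever a membrane protein is tested free in solution, ask what has been left behind. Losing a supporting surface can hide real activity. Thus R614Q looks dead with soluble prostasin, yet signals about as well as wildtype with the coexpressed, anchored form, probably because they share a membrane.

That error requires the free protein to be standing in for an attached one. Your enzyme is already free in the situation that you are modelling, so no native support has been removed, and a silent mutant would be a valid result for that route.

Add soluble prostasin to serum-starved cells in the ordinary way, include vehicle and no-matriptase wells, and compare the normalized reporter responses.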